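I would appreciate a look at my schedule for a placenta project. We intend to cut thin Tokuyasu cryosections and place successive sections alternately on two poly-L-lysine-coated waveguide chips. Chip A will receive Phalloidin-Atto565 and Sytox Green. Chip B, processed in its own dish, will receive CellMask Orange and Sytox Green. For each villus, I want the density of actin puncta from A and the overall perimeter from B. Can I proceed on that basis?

Yes, your layout suits both measurements. Trouble can arise with these reagents when phalloidin and CellMask go onto the same preparation, where they can produce bright surface spots that resemble actin puncta. In your schedule they never meet. Chip A gets phalloidin without membrane dye, which does not give those spots, so no additional test of the pair is needed.

Begin by washing both chips in PBS at 37 °C, three times for 10 minutes. Give A the phalloidin for 15 minutes at 1:100 in PBS, and give B your customary membrane staining. Wash each twice for 5 minutes in PBS, counterstain for 10 minutes with 1:500 Sytox Green, and wash twice more.

On B, expect some background from lipophilic dye on the surface, and bleach before recording if the contrast benefits. Match the villi between chips by their shapes and positions. Neighboring sections cannot give fine colocalization, but a density and a perimeter per villus do not require it. Run the schedule unchanged.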